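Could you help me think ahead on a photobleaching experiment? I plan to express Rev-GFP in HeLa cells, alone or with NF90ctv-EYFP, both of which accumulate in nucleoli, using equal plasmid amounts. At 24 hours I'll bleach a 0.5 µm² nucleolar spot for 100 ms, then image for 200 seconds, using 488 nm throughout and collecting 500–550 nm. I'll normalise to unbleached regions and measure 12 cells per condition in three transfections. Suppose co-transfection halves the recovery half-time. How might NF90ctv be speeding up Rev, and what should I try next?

If I imagine this ending in a wrong conclusion despite tidy normalisation and consistent transfections, I keep coming back to what the detector sees. EYFP is excited well at 488 nm and peaks in emission near 527 nm, inside the 500–550 nm window. Both proteins sit in nucleoli, so in co-transfected cells I would be bleaching and following both. The unbleached reference regions contain the same mixture and cannot reveal it.

Would the contamination be large enough? It would need to be a substantial part of the signal, and with equal plasmid amounts I would expect roughly comparable contributions, depending on expression. If NF90ctv exchanges faster than Rev, the combined half-time could easily halve with no change in Rev. EYFP can also return from a reversible dark state, adding apparent recovery. I couldn't even be sure that a fluorescent cell expressed both constructs.

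I also wonder whether a second fluorescent protein could itself alter Rev mobility. A twofold effect would require substantial binding or crowding, whereas GFP and EYFP associate only weakly. Nucleolar concentration might encourage that, but it would more likely slow Rev, so I consider it a minor concern.

I therefore wouldn't read the halved half-time as NF90ctv speeding up Rev. The likeliest explanation is that NF90ctv-EYFP contributes its own recovery to the curve. I would first run NF90ctv-EYFP alone at identical settings to measure its brightness and kinetics. Then I would repeat with NF90ctv-mCherry, or untagged NF90ctv with a separate red marker, confirming negligible green signal without Rev-GFP. I would compare against the red protein alone, in cells matched for Rev-GFP brightness. Only if faster recovery survives would I test competition for nucleolar RNA or direct binding to Rev, using RNA-binding mutants and NF90ctv fragments.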